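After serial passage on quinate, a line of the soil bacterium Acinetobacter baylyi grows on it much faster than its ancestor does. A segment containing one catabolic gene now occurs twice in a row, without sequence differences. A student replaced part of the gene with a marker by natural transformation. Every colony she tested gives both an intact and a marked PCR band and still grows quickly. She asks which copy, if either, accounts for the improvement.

Two identical targets need not contribute equally to the transformants that reach a plate. Let q be the fraction marked in the downstream copy, and suppose that only this copy confers fast growth, perhaps because the junction places it behind a strong promoter.

The expected fraction of fast clones is then 1 − q. If the copies are redundant or irrelevant, that fraction is 1. As q approaches zero, these predictions become indistinguishable. Her two bands cannot separate them either, because both insertion positions give that pattern.

Position must therefore be measured. She should pair a primer beyond the marker site with an upstream primer outside the repeat, and separately with one across the junction. The enlarged product identifies the marked copy, and the junction product confirms that the duplication remains.

If n independent clones include no downstream insertion, solving (1 − q)^n = 0.05 gives the 95% ceiling, q = 1 − 0.05^(1/n). That copy is still untested. Comparing a junction-plus-promoter reporter with native-promoter and empty controls can implicate it, but proof requires disrupting it, possibly with a position-specific arm.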